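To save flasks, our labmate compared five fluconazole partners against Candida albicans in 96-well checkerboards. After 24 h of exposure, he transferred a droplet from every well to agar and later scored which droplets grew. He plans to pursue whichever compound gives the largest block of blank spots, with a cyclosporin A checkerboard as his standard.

Incubate the checkerboards for 72 h before spotting, and choose on that reading. A droplet taken after one day can miss sparse survivors that later repopulate the well. Cyclosporin A can allow such recovery, while an equally impressive early partner keeps numbers down. Resuspend each well, spot 2 µl onto drug-free agar and incubate for 24–48 h. For wells giving blank spots, repeat the exposure and plate 100 µl of washed cells, ranking by the log₁₀ drop from the inoculum at 72 h. Evidence for this recovery is limited, so he should compare early and late spots himself.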